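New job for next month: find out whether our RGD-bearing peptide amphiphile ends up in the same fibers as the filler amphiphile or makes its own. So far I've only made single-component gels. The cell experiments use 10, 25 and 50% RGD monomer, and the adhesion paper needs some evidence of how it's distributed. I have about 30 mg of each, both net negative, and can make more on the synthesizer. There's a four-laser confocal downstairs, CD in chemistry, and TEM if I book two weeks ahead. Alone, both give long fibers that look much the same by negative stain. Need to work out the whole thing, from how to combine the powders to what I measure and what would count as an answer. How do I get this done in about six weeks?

I'll use two-color confocal backed by FRET and label-free CD, since negative stain can't distinguish the fibers.

1. In weeks 1 and 2, I'll make Cy3 and Cy5 versions of both amphiphiles, using sulfonated dyes at the hydrophilic end, and book TEM.
2. In week 3, I'll combine the components in HFIP at 10, 25 and 50% RGD, with each dye at 0.5 mol% of total. I'll also make the 50% mixture with dyes swapped, since labels can alter apparent mixing, though this loading may be harmless. After thorough drying, I'll redissolve at 10 mM, adjust to pH 7.4, heat at 80 °C for 30 minutes and cool slowly. The cell gels must follow the same recipe.
3. My mixed control will be filler carrying both dyes. My sorted control will be separately assembled fibers, combined just before measuring.
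4. In weeks 4 and 5, I'll dilute to 10 to 50 µM and immediately image sequentially on polylysine glass, scoring about 50 isolated fibers from each of three preps. Acceptor photobleaching will test FRET, including in gels in medium.
5. Week 6 is for repeats and TEM to check that labeling preserves morphology.

Both colors along individual fibers, with FRET near the mixed control, means coassembly. Single-color fibers with little FRET means sorting. Overlap with weak FRET suggests domains or bundles. I'll claim only what survives the dye swap.

Even if labeling stalls, I can compare unlabeled mixture CD with the weighted sum of the pure spectra. A difference suggests mixing, though strictly it only shows interaction. A match suggests sorting, but says little if the pure spectra are similar.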